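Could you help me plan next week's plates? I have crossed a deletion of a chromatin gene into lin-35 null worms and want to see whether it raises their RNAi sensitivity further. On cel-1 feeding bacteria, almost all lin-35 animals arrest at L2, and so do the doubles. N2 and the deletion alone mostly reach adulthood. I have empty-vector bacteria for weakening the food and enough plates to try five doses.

The usual pilot would run 100%, 50%, 25% and downward, but its first step could jump over everything useful. Because cel-1 barely affects your N2, lin-35 may only just cross the threshold for arrest. Replacing a third of the culture with vector can remove nearly all of that arrest.

Match the culture densities and make your five doses 100%, 85%, 75%, 67% and 50% cel-1 by volume. Test them on lin-35 and keep the strongest that gives about 5–20% arrest. Two parts cel-1 to one part vector is the first candidate. A baseline that low suits you, since you only need to see a rise. If arrest collapses between neighboring doses, test between them, and go below 50% only if it stays high there. Evidence for this window is thin, so do not skip the pilot.

Then run the double and both singles on one plate batch at 20°C, each with vector-only controls. Adjust the dose if everything is near zero or 100%, and confirm enhancement with a weak clone such as myo-2.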